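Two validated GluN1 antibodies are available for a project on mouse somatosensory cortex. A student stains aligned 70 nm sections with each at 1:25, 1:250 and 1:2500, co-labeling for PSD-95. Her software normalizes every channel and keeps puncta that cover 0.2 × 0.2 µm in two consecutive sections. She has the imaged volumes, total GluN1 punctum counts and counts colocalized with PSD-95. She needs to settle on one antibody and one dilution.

**1. Will the proportion of puncta at synapses reveal when she has diluted too far?**

It probably will not. This synaptic fraction, the colocalized count divided by the total count, would plunge if constant background took over. With her kind of detection, nonsynaptic puncta vanish along with synaptic ones, leaving it roughly level across a hundredfold range. A stain that misses most synapses can look just as specific.

**2. How should she set the dilution?**

She should divide each colocalized count by its imaged volume and choose a dilution that preserves this density, accepting a loss only for a large gain in fraction. She can expect roughly a two- to eightfold decline across her range. Values far above one excitatory synapse per µm³ suggest nonspecific binding.

**3. How should she choose the antibody?**

She should favor the higher fraction, because it depends much more on the antibody than on concentration, and break a tie with density. Support for this stability is thin, so she should first check it across her three dilutions.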